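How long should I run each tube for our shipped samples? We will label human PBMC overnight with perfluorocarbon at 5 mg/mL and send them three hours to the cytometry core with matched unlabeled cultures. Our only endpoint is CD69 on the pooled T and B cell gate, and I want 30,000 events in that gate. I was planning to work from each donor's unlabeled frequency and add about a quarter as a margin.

Your calculation is suitable. Unlabeled frequencies become misleading when the target is CD11b+CD14+ monocytes, whose measured share can fall to around a tenth after overnight perfluorocarbon labeling and shipment, even with normal viability. Your endpoint uses only pooled T and B cells, and the lymphocyte fraction shows no fall of that order.

Run the donor's unlabeled tube first, and find the fraction of live CD45+ singlets that are either CD3+ or CD19+. Divide 30,000 by that fraction and multiply by 1.25. If the fraction were 0.75, you would collect 50,000 live CD45+ singlets. Divide that total by the rate at which such cells pass through the instrument to get the run time. At 500 per second, it would be 100 seconds per tube.

Keep your normal viability stain and CD69 gating control, and use the same gates for both cultures. Book the core on that basis, with the usual time for setup and rinses, and keep your 25% margin.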